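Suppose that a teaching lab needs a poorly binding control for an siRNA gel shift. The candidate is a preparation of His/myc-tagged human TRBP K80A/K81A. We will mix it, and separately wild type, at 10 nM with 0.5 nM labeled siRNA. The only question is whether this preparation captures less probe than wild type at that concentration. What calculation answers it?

Every probe molecule is either free or bound, so total = free + bound. With equal loading, a protein-free lane supplies the total, giving:

Fraction bound = 1 − (free signal with protein / free signal without protein).

The number of proteins per complex never enters this expression. This mutant does form oversized complexes at high concentrations, so assigning it a stoichiometry or a domain's binding energy would require gel filtration. Here you need only the amount captured at 10 nM. Measure the background-corrected free bands, and accept the control if its fraction bound is reproducibly lower.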